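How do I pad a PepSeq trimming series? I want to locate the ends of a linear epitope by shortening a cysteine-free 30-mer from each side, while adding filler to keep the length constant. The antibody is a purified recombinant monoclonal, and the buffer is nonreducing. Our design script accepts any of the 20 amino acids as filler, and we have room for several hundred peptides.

Best answer: Mixed specificities often blur epitope boundaries, but a recombinant monoclonal spares you that. The subtler issue is that each deletion comes with an addition. Whenever two things change together, an effect of the material added can be credited to the material removed. If your filler suppresses capture, the signal will fall before trimming reaches the epitope, and you will draw the boundaries too wide.

Drawing from all 20 amino acids would put cysteine into some peptides. In PepSeq, introducing one tends to reduce enrichment even at a distance, so don't count on helpful dimers. The evidence covers few antibodies, and whether disulfides are responsible is unknown.

Restrict the filler to alanine, glycine, serine and threonine, adding it at the end opposite the trim. Even these are not guaranteed neutral, because flanking context can push Z severalfold up or down without a consistent trend by residue. Use your spare capacity to give each truncation a few different paddings, and run them in triplicate with the parent. Place the boundary where binding disappears across paddings and stays absent with further trimming.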